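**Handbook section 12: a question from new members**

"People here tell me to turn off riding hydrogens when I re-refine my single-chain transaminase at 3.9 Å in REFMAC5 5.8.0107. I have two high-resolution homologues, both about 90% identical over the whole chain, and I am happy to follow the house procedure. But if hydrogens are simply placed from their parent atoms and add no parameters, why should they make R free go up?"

The reason is unsettled. The effect itself is established: in REFMAC5 refinement of single-chain proteins worse than 3 Å, riding hydrogens usually raise R free by about half a percentage point. Having no parameters of their own does not make them harmless, and leaving them out usually lowers R free whatever the mechanism. Proceed as follows.

1. **Enter MAKE HYDROGEN NO in every run.** Hydrogens help slightly in a small minority of structures, but those cannot currently be picked out in advance. The case for omission rests on R free, and whether it costs anything in clashes or geometry is still open.
2. **Leave the X-ray weight automatic.** A hand-tuned value usually ends with slightly higher R free. Add TWIN if your data are twinned, so that the overlapping intensities are modelled.
3. **Pick the reference.** Require at least 75% coverage and identity, and prefer over 85% identity, because homologues at 75–85% usually do worse than jelly-body restraints alone. Both of yours qualify, so begin with the one having the lower sum of global and local r.m.s.d.
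4. **Run ProSMART with `-restrain_all -side -sigmatype 0`.** This supplies local distances that your data define poorly.
5. **Refine for 40 cycles with those restraints.** Use EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
6. **Pass the output to a separate 20-cycle run.** Use RIDG DIST SIGM 0.01 and no external restraints. Homologue restraints followed by jelly-body restraints give the lowest R free more often than both at once or either alone.
7. **Compare alternatives.** No protocol is best for most structures, so try the second homologue, both homologues together, hydrogen-bond restraints and jelly-body restraints alone. LORESTR automates this.
8. **Select by Q-score.** It combines R free with MolProbity percentile, which matters because the best R free and best geometry often belong to different models. Take the transaminase model with the lowest Q-score forward.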